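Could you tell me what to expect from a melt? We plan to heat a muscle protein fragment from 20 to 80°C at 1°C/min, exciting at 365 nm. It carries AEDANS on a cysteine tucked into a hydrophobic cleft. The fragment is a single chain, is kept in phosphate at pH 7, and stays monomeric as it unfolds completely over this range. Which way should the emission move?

Expect to reason from the dye's surroundings at both ends of the run, since a shift only compares the two. That can be treacherous when heating separates a labelled subunit from its partner, because the freed subunit may shelter the dye better than the complex did. AEDANS on a myosin essential light chain can be bluer free than bound, so its blue step on heating probably reports release.

For that to happen, though, there must be a partner to leave. Your fragment starts alone and ends alone, which excludes both dissociation and burial in an aggregate. What changes is that the cleft comes apart and water reaches the dye.

You should therefore see a red shift, probably with some dimming. Run the melt as planned, follow I450/I535, and fit its fall as the unfolding of the structure around the label.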